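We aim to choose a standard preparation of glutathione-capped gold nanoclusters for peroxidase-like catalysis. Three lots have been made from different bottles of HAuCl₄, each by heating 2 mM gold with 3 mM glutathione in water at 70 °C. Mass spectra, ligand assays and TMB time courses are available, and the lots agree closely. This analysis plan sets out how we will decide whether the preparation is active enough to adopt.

None of the lots received base, so all grew at about pH 2. Their agreement therefore shows only reproducibility. Growth near pH 10 should raise activity on the order of 30-fold, a difference that mass and ligand measurements would miss.

We will make synthesis pH the primary variable. Fresh mixtures will be split, and one half will receive 14 µL of 1 M NaOH per milliliter, with pH confirmed near 10 before heating. Both halves will spend 24 hours at 70 °C and 500 rpm and be purified identically. We will prepare three independent pairs.

Every sample will be read at equal gold concentration in TMB with 1 M peroxide at about pH 3, as a neutral readout suppresses activity. Using initial linear slopes at 652 nm, we will calculate:

Gain = (alkaline-grown slope − blank slope) / (unadjusted slope − blank slope).

Traces that bend early will be repeated with diluted clusters. We will adopt the faster preparation regardless of luminescence. Because the expected gain is not widely confirmed, a small value will prompt a pH check and a screen of NaOH doses.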